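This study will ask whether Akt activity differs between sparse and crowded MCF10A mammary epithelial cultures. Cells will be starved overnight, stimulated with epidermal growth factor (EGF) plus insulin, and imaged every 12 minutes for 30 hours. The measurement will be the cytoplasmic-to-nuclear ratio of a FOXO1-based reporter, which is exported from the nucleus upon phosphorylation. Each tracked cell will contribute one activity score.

We will exclude at least the first hour after stimulation. In starved MCF10A cells receiving EGF plus insulin, the reporter lacks specificity for Akt for about that long, so initial peaks cannot be attributed to Akt alone.

At both densities, we will titrate the Akt inhibitors MK2206 and ipatasertib separately against vehicle, adding them 30 minutes before stimulation. Because readings may saturate for roughly 4–8 hours, our candidate window is 8.5–30 hours. Each cell's score will be its median ratio over the portion in which both drugs suppress the response.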